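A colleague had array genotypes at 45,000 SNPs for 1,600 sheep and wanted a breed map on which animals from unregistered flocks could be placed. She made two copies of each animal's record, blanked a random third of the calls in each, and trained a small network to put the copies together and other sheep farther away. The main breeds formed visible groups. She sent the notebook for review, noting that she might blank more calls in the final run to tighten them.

Masking is the usual way to make contrastive pairs because it never falsifies a call, but used alone it generalizes poorly. With distinct breeds, it can leave roughly four times as many new animals misassigned as allele flipping would, and blanking more is unlikely to help. One untested explanation is that the surviving calls are exact, so the network can recognize individuals without learning ancestry.

I recommend making flipping the main augmentation. For each copy in each batch, draw a rate uniformly from 0 to 0.99 and alter each marker with that probability. Turn 0 or 2 into 1, and turn 1 into 0 or 2 with equal chance. Leave these changes unmarked, and keep the high rates even though no array makes so many mistakes. Mask afterward at an independently drawn rate.

The evidence for the size of the gain is narrow, so train both versions over several seeds. Assign held-out sheep by their three nearest training neighbors, and regard a gap of about one percentage point as undecided.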